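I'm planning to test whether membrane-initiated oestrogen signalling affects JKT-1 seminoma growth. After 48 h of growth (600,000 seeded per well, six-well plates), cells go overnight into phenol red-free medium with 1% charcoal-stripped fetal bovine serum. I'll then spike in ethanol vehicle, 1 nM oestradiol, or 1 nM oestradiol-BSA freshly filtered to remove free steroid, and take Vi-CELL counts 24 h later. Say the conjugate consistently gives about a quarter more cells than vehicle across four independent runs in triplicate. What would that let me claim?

Tethering oestradiol to BSA stops it diffusing across the plasma membrane, so the conjugate mainly reaches receptors accessible at the cell surface, whereas free oestradiol also reaches those inside. That distinction depends on removing unconjugated steroid, which your fresh filtration addresses. Phenol red-free medium and stripped serum keep the background oestrogenic activity low.

Since your vehicle is ethanol, the conjugate wells also receive a little extra albumin, and one might ask whether that could promote growth. However, 1% fetal bovine serum already supplies roughly 0.2 to 0.3 mg/mL of bovine albumin, or about 3 to 4 μM, to every well. You are adding at most 1 nM, and less if your concentration refers to the steroid. That is an increase of around 0.03%, far too little to yield a quarter more cells by feeding them or binding medium components. For the conjugated protein to act regardless of which steroid it carried, it would need a potent activity of its own at nanomolar levels, and nothing here suggests one. The attached oestradiol is the reasonable explanation.

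You could therefore claim that membrane-impermeant oestradiol increases JKT-1 cell number by about 25% over 24 h under steroid-depleted conditions, supporting a role for membrane-initiated oestrogen signalling in the growth of this line. Average the triplicates within each run, compare conjugate with its matched vehicle using n = 4, and report the effect with a confidence interval. The free oestradiol arm will show how that compares with hormone that can reach both receptor pools, and the two need not agree.

Describe the outcome as increased viable cell number, since counts reflect both division and survival. Identifying the receptor responsible would be the next experiment.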